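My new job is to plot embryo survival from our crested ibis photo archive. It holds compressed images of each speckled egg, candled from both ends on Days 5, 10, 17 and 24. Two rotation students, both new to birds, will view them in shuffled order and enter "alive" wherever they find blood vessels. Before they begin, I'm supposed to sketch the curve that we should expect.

A curve built on sightings follows two things: whether the subject is alive, and whether its sign can be made out. If the sign is faint and its visibility changes with time, the plot may mostly describe the view.

Ibis vessels come into sight around Days 13–16 and regress from Day 21. Even between those dates, speckling and image quality probably hide some. I'd therefore sketch almost no "survival" on Days 5 and 10, a peak on Day 17 that is still too low, and a fall on Day 24. Nobody would believe the rise, but we could easily report the fall as late mortality.

The students should instead judge the air-cell margin in the blunt-end image, the feature best tied to viability on the limited evidence available. A clean margin suggests life, a hazy one suggests death or infertility, and absent vessels shouldn't decide anything. Because the margin only sharpens over Days 7–12, I'll treat haze on Days 5 and 10 as inconclusive, and use those pictures to identify fertile eggs by their growing, distinctly edged shadow.

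I'll supply age-matched references, test each student blind on separate eggs of known status, and then plot Days 17 and 24 from the margin scores, leaving out unreadable images.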